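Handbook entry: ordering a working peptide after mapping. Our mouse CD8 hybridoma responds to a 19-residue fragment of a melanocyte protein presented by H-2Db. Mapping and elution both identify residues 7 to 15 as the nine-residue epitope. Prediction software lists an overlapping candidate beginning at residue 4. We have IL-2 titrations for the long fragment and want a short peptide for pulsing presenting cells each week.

1. Check the presenting molecule, because it determines whether flanks matter. Class II grooves are open at both ends, and native residues up to four positions before the core can add severalfold to potency. There, that flank is kept by default even when it overlaps another register. H-2Db is class I, and its closed groove holds the peptide's own termini, so the concern does not apply.
2. Order exactly residues 7 to 15. Extensions generally hinder class I binding and usually need trimming before presentation. The overlapping candidate needs no further attention, since this peptide no longer contains it.
3. Specify the native sequence with free amino and carboxyl termini, because both ends form hydrogen bonds within the groove.
4. Titrate it beside the long fragment, including unpulsed cells to establish background. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). Expect the nine-residue peptide to be at least as potent.
5. Choose a weekly dose just onto the plateau, so that small pipetting errors have little effect.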